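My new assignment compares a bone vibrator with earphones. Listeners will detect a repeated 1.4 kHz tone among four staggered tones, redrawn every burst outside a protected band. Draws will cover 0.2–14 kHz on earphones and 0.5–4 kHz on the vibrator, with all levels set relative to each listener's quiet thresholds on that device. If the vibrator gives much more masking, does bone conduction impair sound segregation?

Coupling to the skull varies, but setting levels from each device's quiet thresholds allows for that.

Changing devices also herds the distractors towards the target, though. A handful of shifting distractors can become far more disruptive that way, probably by resembling the target more. Only the vibrator gets the crowded version, so I could blame it for a difficulty that my stimulus creates.

With airborne sound, drawing such tones from three octaves around the signal can add roughly 20 dB of masking, although the protected band is unchanged and density predicts only a few. I suspect the same through bone, so the proposed comparison can't answer the question. I'll interleave a 0.5–4 kHz earphone condition with the broad one in the same listeners, and allow 20 dB more staircase room for both narrow conditions. If range is responsible, the earphones should show the rise too. I'll compare devices only at matched ranges.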